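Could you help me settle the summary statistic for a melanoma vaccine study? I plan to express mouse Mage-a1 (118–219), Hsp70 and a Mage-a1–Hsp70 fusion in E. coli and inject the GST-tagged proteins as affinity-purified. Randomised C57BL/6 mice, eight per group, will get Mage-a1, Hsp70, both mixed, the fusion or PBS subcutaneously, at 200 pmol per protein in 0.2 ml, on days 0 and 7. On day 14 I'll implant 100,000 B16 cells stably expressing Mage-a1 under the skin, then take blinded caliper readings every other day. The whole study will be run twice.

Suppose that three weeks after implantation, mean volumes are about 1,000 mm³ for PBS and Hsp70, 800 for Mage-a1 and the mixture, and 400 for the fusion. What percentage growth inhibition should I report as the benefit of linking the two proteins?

The comparison that isolates linkage is fusion against mixture, since both supply the same molar amounts of Mage-a1 and Hsp70. What else differs between them? The mixture carries twice as much GST, and each preparation brings its own endotoxin and other bacterial material, so these won't cancel exactly.

Could they account for a halving of tumour volume? The tumour doesn't express GST, and the Hsp70 arm, with the same tag and purification route, matches PBS, which argues against nonspecific protection. Contaminants might instead act as an adjuvant only when antigen is present. However, adding the Hsp70 preparation, with its extra GST and contaminants, does nothing for Mage-a1: both arms reach 800 mm³. The fusion would need to be substantially dirtier than the other two preparations combined, in a way that strongly boosted immunity. That is possible if it purifies poorly, and worth an endotoxin measurement, but nothing here suggests it.

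I would report 50% growth inhibition relative to the unlinked mixture at three weeks, calculated as 100 × (1 − 400/800), with a confidence interval and a note that the proteins were GST-tagged. The 60% inhibition relative to PBS describes the whole vaccine's effect, including the benefit already obtained without linkage.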